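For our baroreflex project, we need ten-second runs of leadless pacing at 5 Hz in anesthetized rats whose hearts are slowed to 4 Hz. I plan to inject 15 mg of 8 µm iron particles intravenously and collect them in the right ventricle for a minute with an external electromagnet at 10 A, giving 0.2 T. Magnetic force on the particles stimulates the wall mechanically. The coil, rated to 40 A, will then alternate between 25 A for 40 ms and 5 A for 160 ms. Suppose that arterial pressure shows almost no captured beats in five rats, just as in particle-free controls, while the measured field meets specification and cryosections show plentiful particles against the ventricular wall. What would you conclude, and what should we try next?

A captured beat on the pressure trace requires particles at the wall, a force that deforms it, an action potential and an ejection. Ejection is an unlikely obstacle, since 5 Hz is comfortable for a rat heart. Refractoriness cannot explain near-total failure either, because 5 Hz pulses sweep through every phase of a 4 Hz rhythm. The field measurement argues against a coil fault, and the sections argue against failed delivery.

That leaves the conversion of field into deformation. Mechanical excitation of myocardium is known to favor abrupt indentation, as in a tap. Particles can be plentiful and strongly attracted without delivering one if they are already pressed against the tissue.

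The waveform makes this plausible because it never switches off. With linear scaling, 5 A still gives 0.1 T, half the field that collected particles from flowing blood. For unsaturated iron, that means about a quarter of the collecting force, which may well hold an established clump in place. Each pulse would then squeeze a seated deposit. With no holding field, blood flow and wall motion could lift the clump slightly, letting the next pulse accelerate it into the wall. The reassuring histology is compatible with this failure, although it cannot show motion.

The competing explanation is insufficient peak force. It remains possible, and 40 A would supply at most about 2.6 times more. However, the present pulse already raises the force as much as 25-fold with almost no response, and a higher peak would leave the particles seated. Removing the holding current changes the kind of stimulus and adds no heating.

The result therefore counts against this waveform without ruling out particle pacing. Pinning is the leading suspect, with moderate confidence. The next trial should retain the collection step and alternate 25 A for 40 ms with zero current for 160 ms, compared with the original waveform in the same rats. Since released particles may wash into the lungs, capture should be scored pulse by pulse, so that early success followed by fading is recognized as possible particle loss.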